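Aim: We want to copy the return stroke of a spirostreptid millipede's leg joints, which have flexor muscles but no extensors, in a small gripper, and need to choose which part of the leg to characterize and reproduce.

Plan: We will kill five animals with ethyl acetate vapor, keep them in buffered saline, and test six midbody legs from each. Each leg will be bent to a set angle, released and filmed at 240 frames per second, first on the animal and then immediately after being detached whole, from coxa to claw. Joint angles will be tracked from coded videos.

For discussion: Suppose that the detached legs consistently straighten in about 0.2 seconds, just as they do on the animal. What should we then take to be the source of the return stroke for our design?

A leg that straightens after detachment needs neither nervous commands nor pressure supplied by the trunk. Matching times would therefore point us to something passive within the leg. Both measurements come from dead animals, though, so they would not exclude a hydraulic contribution in life. For a gripper, a passive mechanism would be enough.

It is tempting to go straight to the joint membrane or hinge cuticle, but a whole leg also contains flexors, tendons and fluid. The flexors are unlikely springs, since bending shortens them and should slacken their tendons, although compressed tissue could push back. An open coxa should vent the fluid, but a narrow stump can become plugged, and whatever clamp or glue holds it may seal it. Bending could then pressurize the contents and drive the return.

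Our preparation could contribute as well. Ethyl acetate is a solvent as well as a killing agent, and it can disturb cuticular lipids and alter the state of the muscles. Saline keeps the joints supple, but dead tissue no longer regulates its volume and may take up water, especially across a damaged barrier. Swollen contents inside a stiff tube could supply a restoring force that the living leg lacks. Attached and detached legs share this history, so their agreement cannot expose it.

The filming is not a concern, since 0.2 seconds gives us 48 frames, and immediate retesting leaves little time for drying. But return time reflects the balance of stiffness and damping, and thirty legs agreeing on it would still not locate the spring.

We should take the result as good evidence of passive recoil within the prepared leg, with elastic joint cuticle the likeliest source but not yet an established one. Before copying it, we should test single joints from a freshly killed animal, using neither solvent nor soaking, with both neighboring segments opened and the muscle removed, keeping them just moist. If these return through the same angle with comparable restoring force, we characterize and reproduce the hinge and its membrane. If they do not, the cuticle alone is the wrong part to copy.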